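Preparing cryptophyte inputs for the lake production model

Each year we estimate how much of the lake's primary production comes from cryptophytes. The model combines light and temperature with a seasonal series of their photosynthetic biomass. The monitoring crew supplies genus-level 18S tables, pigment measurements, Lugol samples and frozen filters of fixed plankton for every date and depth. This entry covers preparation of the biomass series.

Reads assigned to photosynthetic cryptophyte genera can apparently include abundant cells without chloroplasts. Deleting CRY1 and Goniomonas leaves those cells in, and the model would credit them with carbon fixation.

1. Count and size chloroplast-bearing cryptophytes in settling chambers for every sample. These counts supply the input, because they establish which cells have plastids.
2. Calculate biovolume as Σ(cell concentration × mean cell volume), then apply the model's carbon conversion. Taxa differ too much in size for numbers alone.
3. Run CARD-FISH with CryptoB and, separately, a CRY1 probe, scoring DAPI-stained positives for chloroplast autofluorescence. Aplastidic cells minus CRY1 estimates the overlooked heterotrophs. Evidence from elsewhere is sparse, so we need our own.
4. Check specificity and process a known phototroph alongside, because faded chloroplasts mimic absent ones.
5. Compare the biomass peaks with pigments to catch counting errors.
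6. Never fill gaps with reads multiplied by a fixed factor, because the plastidic share shifts seasonally. Seek archived counts, or mark the date as missing.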